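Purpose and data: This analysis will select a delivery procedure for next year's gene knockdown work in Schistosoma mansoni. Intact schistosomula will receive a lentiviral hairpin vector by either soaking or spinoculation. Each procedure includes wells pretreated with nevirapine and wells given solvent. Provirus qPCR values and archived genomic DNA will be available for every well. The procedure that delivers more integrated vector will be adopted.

Nevirapine wells will not be subtracted as background. Limited evidence indicates that antiretrovirals, even those requiring no activation, can leave these larvae's signal unchanged, so subtraction could erase real transduction.

Each procedure will instead include DNase-treated vector, both active and inactivated at 65°C for two hours. Relative provirus will equal copies after vector–retrotransposon preamplification divided by copies in equally diluted, unamplified DNA. We will rank procedures only where heating abolishes the signal and sequenced junctions show the vector's terminal CA meeting host DNA. Scores will not be reported as intact provirus counts.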